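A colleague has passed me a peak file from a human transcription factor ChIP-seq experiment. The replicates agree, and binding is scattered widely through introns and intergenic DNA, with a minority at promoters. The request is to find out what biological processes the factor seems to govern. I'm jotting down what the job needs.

I need genes first. Distance alone will miss enhancers that reach past a neighbor, but known enhancer links are too sparse to use by themselves. Above all, I must keep unlinked peaks, or I'll lose the benefit of adding links.

Peaks within 5 kb of a start site go to the nearest gene. For the rest, I'll pool DNase and CAGE enhancers across cell types and clip off promoter windows. They stay at native size, since expanding to 1 kb is usually counterproductive. I'll accept all targets from direct ChIA-PET contacts and from CAGE or DNase correlations. Everything left goes to the nearest start site, completing the genome. Poly-Enrich then handles the unequal sequence lengths per gene.

As a rough check, I'll see whether this recovers the factor's own GO annotations better than distance alone on identical peaks, using unrelated, size-matched terms as negatives. I expect only a moderate gain overall, and I won't trust any single link without stricter evidence from the same cells.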